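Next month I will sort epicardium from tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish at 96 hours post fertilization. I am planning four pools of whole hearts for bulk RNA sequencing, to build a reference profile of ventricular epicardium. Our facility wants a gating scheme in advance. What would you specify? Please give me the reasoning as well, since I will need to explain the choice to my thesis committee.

Specify that confocal imaging of intact 96-hour hearts will decide the gate. With these reporters, some ventricular epicardial cells are weakly mCherry-positive, both in images and on the sorter. An EGFP-only gate loses them and probably over-represents outflow tract. The regions differ: losing tcf21 or wt1a reduces or abolishes ventricular epicardium while apparently sparing the outflow tract's.

Tell your committee that the overlap has been observed, but only in a limited, qualitative way, and that its cause is not established. The cells may weakly express the myocardial transgene, or they may carry neighbouring muscle membrane, which could bring RNA with it. The comparative yield and purity of a wider gate are also unknown.

In your images, note how many epicardial cells show mCherry, and where. Set thresholds with non-fluorescent and single-colour hearts, then examine mCherry in all live EGFP-positive singlets. Collect mCherry-only cardiomyocytes and compare postnb, wt1a, aldh1a2, ttn.2 and myh7 between fractions, which detects only gross contamination. Provided your images confirm the signal in ventricular epicardium, keep the double positives.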